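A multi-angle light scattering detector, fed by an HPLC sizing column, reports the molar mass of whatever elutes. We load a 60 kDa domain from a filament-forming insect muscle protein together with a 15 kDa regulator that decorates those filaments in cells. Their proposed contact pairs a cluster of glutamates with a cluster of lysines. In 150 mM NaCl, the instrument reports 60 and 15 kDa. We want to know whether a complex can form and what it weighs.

The detector sees only what survives the column. For a one-to-one pair, each at total concentration C, the equilibrium bound fraction f obeys Kd = C(1 − f)²/f. Dilution lowers C and therefore f, while separation hinders rebinding. Seeing 75 kDa thus generally requires a Kd well below the eluting concentration.

For charged patches, Kd depends on ionic strength, I = ½Σcz², where c is each ion's concentration and z its charge. Attraction is screened over roughly 0.3/√I nanometers, with I in moles per liter. Including about 7 mM from 20 mM HEPES, that distance is 0.8 nm at 150 mM NaCl, 1.3 nm at 50 mM and 2.7 nm at 5 mM. The conventional 50 mM therefore restores little reach. Since Kd depends exponentially on binding energy, even going from 5 to 10 mM can lose most of a complex. The procedure follows.

1. Start nearly salt-free, dialyzing both proteins and equilibrating the instrument in 20 mM HEPES, 5 mM NaCl, pH 7.2. This matters most.

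2. Exclude stray ions. A 3% carryover of 150 mM stock almost doubles the NaCl, and 20 mM phosphate contributes over 40 mM ionic strength.

3. Add a twofold molar excess of regulator to favor occupancy. Chill on ice for five minutes, and proceed only if the proteins remain soluble.

4. Inject the mixture and each protein separately, reading masses and verifying co-elution by SDS-PAGE. Accept that free regulator may adsorb, so its absence cannot demonstrate binding. Strip it off with high salt and re-equilibrate between runs.

5. Repeat at 10, 20, 50 and 150 mM NaCl. The theory gives no exact threshold, and experimental support for these values is narrow.

6. Verify without resin, using thermophoresis in running buffer plus 0.05% Tween 20. Weak screening also strengthens accidental attractions, so test whether neutralizing the proposed lysines weakens binding. Even then, the contact's role in muscle remains unproven.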